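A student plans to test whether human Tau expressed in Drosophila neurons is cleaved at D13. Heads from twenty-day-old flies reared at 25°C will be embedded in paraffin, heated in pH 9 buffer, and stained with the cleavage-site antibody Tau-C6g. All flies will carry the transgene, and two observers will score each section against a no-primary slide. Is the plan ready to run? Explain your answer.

The design equates staining with a particular fragment, but never applies the antibody to tissue that cannot contain that fragment. Antibodies can bind unintended molecules, and a section does not distinguish these from the intended one. Agreement between observers confirms only that colour is present, while a no-primary slide checks only the later reagents.

Tau-C6g is known to stain paraffin sections of mouse brain that lacks its epitope. Since the cross-reacting target is unidentified, there is no telling whether flies have it. If they do, the student would score cleavage even if all the human Tau were intact.

The plan is therefore not ready, because this staining would not establish the cut. It needs flies without the transgene, which should be blank, and preadsorption with cleaved Tau, which should remove the signal.

The better test is a denaturing blot of frozen heads, which adds the evidence of size. The student should prepare a standard by incubating 200 ng of recombinant human Tau with 330 ng of Caspase-6 at 37°C for one and four hours, then choose a dilution of Tau-C6g that detects digested but not intact Tau. A Tau-sized band in transgenic heads, absent from non-transgenic ones, would indicate cleavage. A missing band must be reported as inconclusive, since the antibody can recognise the recombinant standard while missing cleaved Tau extracted from brain.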